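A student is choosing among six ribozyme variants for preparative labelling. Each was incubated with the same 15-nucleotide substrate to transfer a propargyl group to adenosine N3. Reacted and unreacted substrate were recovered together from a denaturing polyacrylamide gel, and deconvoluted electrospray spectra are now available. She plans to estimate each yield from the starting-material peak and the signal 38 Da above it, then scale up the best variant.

Rank the variants using the +28 Da product, while also checking +38 and +56 Da.

Question 1: Why would her original calculation mislead her?

It could make every variant look inactive. The crude +38.02 Da adduct opens to a +56.03 Da formamide, then deformylates to a +28.03 Da aminoimidazole. After gel purification, this conversion appears essentially complete.

Question 2: How should she estimate yield?

She should sum the three product intensities as P and calculate P/(P + U), where U is the unmodified intensity. This assumes similar ionisation responses. Summing all three states also suits N3-methyl and N3-allyl adducts, which convert only partly, and other workups, where the extent of conversion is unknown.

Question 3: How can she validate the winner?

She should compare fresh crude and purified samples against unmodified RNA, expecting a 10 Da fall on purification. Copper-catalysed click with biotin azide should still produce a gel shift. A digest's 260 nm trace is unsuitable, because the product appears weakly absorbing and can overlap guanosine.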